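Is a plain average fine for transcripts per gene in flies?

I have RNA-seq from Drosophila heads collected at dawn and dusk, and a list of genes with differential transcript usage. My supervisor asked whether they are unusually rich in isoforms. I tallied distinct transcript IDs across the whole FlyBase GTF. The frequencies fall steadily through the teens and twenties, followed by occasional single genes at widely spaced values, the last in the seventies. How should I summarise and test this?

Best answer: Build your comparison group from genes that passed the filters for the usage test. A gene needs at least two isoforms to get onto your list, so comparing against the whole genome would make the list look isoform-rich even if time of day were irrelevant.

After that, a plain average is fine. It would be misleading if the annotation kept only a fixed number of transcripts per gene, because counts at that limit would be lower bounds. The warning sign is a distribution that ends at a wall, often with genes heaped against it. Your tally trails away into lone genes as far out as the seventies, so there is no reason to set any aside or to relabel the last bin.

Show the entire distribution, quote means and medians, and compare significant with nonsignificant genes in a single permutation Wilcoxon test stratified by expression. When you report back, describe the result as a comparison of FlyBase transcript models. The number of isoforms actually made in fly heads could be different.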